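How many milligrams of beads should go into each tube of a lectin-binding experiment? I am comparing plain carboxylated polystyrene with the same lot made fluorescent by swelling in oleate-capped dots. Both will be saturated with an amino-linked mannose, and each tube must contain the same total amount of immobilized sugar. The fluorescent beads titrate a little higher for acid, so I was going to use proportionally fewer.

You will probably need more fluorescent beads, perhaps three times as many. Dots accumulate on the outside and seem to obstruct coupling sites even as their oleate raises the acid count. Matching tubes by titration could make a sugar shortage look like weaker lectin binding.

The evidence for that factor is narrow, so get your ratio from replicate assays of both stocks. Treat 5 mg with excess EDC/sulfo-NHS for one hour in MES at pH 5, followed by saturating N-APPA, a cleavable reporter, overnight in phosphate at pH 8. Include no-EDC blanks. Rinse away free reporter and apply 4 mM TCEP for 45 minutes. Centrifuge, pool the liquid with two rinses, and read it at 343 nm.

With a 1 cm path, capacity in nmol/mg equals 125AV/m, for corrected absorbance A, V mL of liquid and m mg of beads. Then set fluorescent mass equal to plain mass × plain capacity ÷ fluorescent capacity. These capacities are upper bounds, so confirm the bound sugar before interpreting differences in binding.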